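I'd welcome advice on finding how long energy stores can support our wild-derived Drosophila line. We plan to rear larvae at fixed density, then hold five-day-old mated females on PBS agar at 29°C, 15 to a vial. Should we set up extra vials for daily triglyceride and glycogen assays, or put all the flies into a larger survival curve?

Uneven starting stores from larval crowding would be the standard objection, but your fixed density takes care of that.

Both options, however, observe depletion in an environment that differs from food in more than energy. Whenever the environment itself can shorten life, the clock may stop before the supply is finished, and more animals only make the wrong time more precise.

For you, that environment is PBS agar. Flies on it can die earlier than their stores require, so a larger curve could still fall days short of your answer. Direct assays are the better choice, but even they cannot follow flies beyond an early death.

Take the extra vials, and fill them with 2% agar containing the holidic diet's buffer, salts and trace metals. Survival is longer on this, reaching about ten days at most, although the mechanism is unresolved and the evidence modest. Sample through day seven or beyond, since lipid distribution is still changing after day five, and include flies near death. To check your own line, run smaller survival groups on PBS, water agar and the mineral medium without acetic acid, at matched pH.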